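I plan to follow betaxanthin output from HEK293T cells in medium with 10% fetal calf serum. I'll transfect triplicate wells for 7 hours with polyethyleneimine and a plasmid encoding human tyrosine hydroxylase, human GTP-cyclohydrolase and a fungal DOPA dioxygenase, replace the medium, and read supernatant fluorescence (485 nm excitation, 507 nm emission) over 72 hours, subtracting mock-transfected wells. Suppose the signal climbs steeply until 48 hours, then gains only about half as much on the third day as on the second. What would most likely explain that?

I'm reading an accumulating pool, so each day's gain is production minus loss. Half the gain on day three could mean slower synthesis, steady synthesis offset by decay, or both.

My first worry is that the pathway harms its own cells. L-DOPA oxidizes in medium to quinones and peroxide, which can be toxic at tens to hundreds of micromolar. To explain this curve, though, it would have to remove roughly half the culture's productive capacity. Here it is made gradually, the dioxygenase consumes it, and serum and any pyruvate blunt the peroxide. Betaxanthins themselves are fairly benign. Polyethyleneimine can injure cells too, but I remove it at seven hours, and a steep second-day rise argues against serious damage.

Then I consider what else the medium does. Phenol red absorbs at my wavelengths, but yellowing should slightly reduce absorption at 507 nm, and evaporation concentrates the dye, so neither readily explains a slowdown. The warm aqueous medium matters more, because betaxanthins are imines that can hydrolyze and oxidize. With constant production, a half-life of about a day would alone halve successive daily gains. I don't know the half-life here, but even slower decay would contribute, and mock subtraction wouldn't correct it.

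Meanwhile, the cells have spent three days in the same medium. HEK293T cultures at usual transfection densities are by then confluent, acidified and running short of nutrients, and transient expression is levelling off or falling.

So I'd attribute the slowdown mainly to an ageing, crowded transient culture, with some loss of accumulated dye, rather than to reporter toxicity. The plan stands. To apportion the causes, I'd incubate cell-free 48-hour supernatant for another day alongside the cultures, give parallel wells fresh medium at 48 hours, and compare viable counts with mock wells at 72 hours.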